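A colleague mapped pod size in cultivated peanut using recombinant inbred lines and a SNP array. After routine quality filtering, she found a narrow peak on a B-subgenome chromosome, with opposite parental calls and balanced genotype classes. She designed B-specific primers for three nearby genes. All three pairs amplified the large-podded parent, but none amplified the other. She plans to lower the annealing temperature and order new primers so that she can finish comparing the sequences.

Before optimising PCR, she should ask whether the second parent has these B copies at all. Peanut is an allotetraploid, and a stretch of one subgenome can be replaced by its counterpart from the other. The peak probe may then report A sequence as a second allele, giving balanced classes and a correctly placed QTL. Support for this explanation is limited and indirect, so she should test her own material.

The most useful evidence is in the markers she discarded. She should put them back in physical order and look for consecutive failures shared by the second parent and the same half of the lines. A few working SNPs among them do not rule out loss. Scattered failures would point instead to DNA quality or probe mismatches.

Next, she should amplify both homoeologues with one primer pair spanning known A/B differences and sequence the products. Both parents should give a band, which avoids the ambiguity of an empty lane. Mixed peaks at those sites indicate both copies. A bases alone suggest that B is missing, which no annealing temperature will fix.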